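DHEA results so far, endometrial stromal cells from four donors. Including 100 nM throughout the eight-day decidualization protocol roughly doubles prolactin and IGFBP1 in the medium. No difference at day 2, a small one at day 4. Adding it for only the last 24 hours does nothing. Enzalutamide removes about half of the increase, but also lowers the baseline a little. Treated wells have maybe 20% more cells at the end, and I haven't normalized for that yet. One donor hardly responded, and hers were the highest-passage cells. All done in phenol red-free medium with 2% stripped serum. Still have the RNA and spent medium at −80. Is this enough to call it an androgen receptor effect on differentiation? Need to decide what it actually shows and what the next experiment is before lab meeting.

Not yet. I can say that sustained DHEA increases secreted decidual markers in three of four donors, with partial sensitivity to enzalutamide. The slow onset fits enhanced differentiation, but also gradual conversion to active steroids.

Before lab meeting, I'll use what I have:

- I'll normalize each donor to cell number. A 20% increase would still leave about 1.7-fold.
- I'll compare DHEA's fold effect with and without enzalutamide, each against its own baseline, since the apparent block could shrink.
- I'll measure PRL, IGFBP1, FOXO1 and AR in the RNA, and send medium for testosterone, DHT and estradiol by LC-MS if possible. DHEA can cross-react in immunoassays.
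- I'll show the weak responder, noting that donor and passage are confounded.

The next experiment is AR versus control siRNA in matched early-passage cells, including that donor's. Each gets vehicle, 100 nM DHEA or 10 nM DHT throughout decidualization, with cell counts, morphology and knockdown checked at day 8. Knockdown can't distinguish DHEA from its products, so I'll also run all three treatments with and without the 3β-HSD inhibitor trilostane, confirming that testosterone falls. DHEA without the decidualization stimulus will show whether it induces the markers independently.

If DHT mimics DHEA and knockdown removes both effects, I can call it AR-dependent. If trilostane blocks DHEA while DHT still works, the likely mediator is a steroid the cells make from DHEA. If knockdown removes only DHT's effect, I'll test the estrogen route with letrozole or fulvestrant. If knockdown fades too early, I'll repeat the transfection midway.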